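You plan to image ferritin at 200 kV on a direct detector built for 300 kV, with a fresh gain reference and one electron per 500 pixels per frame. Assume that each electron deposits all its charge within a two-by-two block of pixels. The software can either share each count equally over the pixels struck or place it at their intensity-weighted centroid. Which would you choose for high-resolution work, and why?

Overlapping electrons are the familiar hazard in counting, but frames this sparse make them rare.

A subtler question is whether a weighted centre faithfully reports where a signal began. To be badly misled, it needs weak signal extending well to one side. Detectors used below their design voltage often supply this in events of five or more pixels, probably by backscattering. For those events the brightest pixel beats the centroid, and equal sharing beats both.

Here, however, all the charge lies within four adjoining pixels, so there is no distant tail to shift the estimate. The relative intensities carry information about the entry point, which equal sharing would throw away. I would choose ordinary sub-pixel centroids for every event and proceed to motion correction.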